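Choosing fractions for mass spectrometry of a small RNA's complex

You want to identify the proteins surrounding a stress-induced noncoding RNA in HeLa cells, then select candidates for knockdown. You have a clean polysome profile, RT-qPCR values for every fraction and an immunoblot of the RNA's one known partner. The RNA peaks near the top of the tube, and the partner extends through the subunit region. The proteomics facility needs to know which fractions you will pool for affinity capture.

**Likely problem.** Pooling the light peak could give you a protein list for an RNA that has already lost its neighbors. Weak complexes come apart during extraction and sedimentation while the ribosome profile remains excellent. The mismatch with the known partner is the warning.

**Remedy.** Establish where the RNA runs after sufficient cross-linking. This can take about 2% formaldehyde, well beyond usual polysome recipes, so a negative result after gentle fixation settles little.

1. Prepare two 15 cm dishes per dose. Add 100 µg/mL cycloheximide for 5 minutes and include it thereafter.
2. Rock for 10 minutes at room temperature in serum-free medium with 0, 0.5, 1, 2 or 3% methanol-free formaldehyde. Add glycine to 100 mM and wash promptly in cold PBS.
3. Suspend in 0.5 mL hypotonic buffer containing DTT, inhibitors, 0.5% Triton X-100 and 0.5% deoxycholate.
4. Sonicate on ice with five 10-second pulses at about 30% output. Strongly fixed cells need this, and their polysomes remain detectable.
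5. Clear, filter and fractionate on 10–50% sucrose.
6. To 400 µL of each fraction, add 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, plus 0.4 mg proteinase K. Shake for an hour each at 42°C and 55°C, then purify RNA. Heat separate immunoblot aliquots at 95°C for 15 minutes.
7. Calculate the proportion of target at 40S or beyond. Adopt the dose where it stops rising, or the strongest compatible with efficient lysis. Do not back off merely because peaks widen.

**Before pooling.** Identify peaks by rRNA, and choose fractions where the target and partner now coincide. Verify that eIF3 is still concentrated at 40S.

**Limits.** The recipe was developed for just one RNA and cell line, so do not skip the dose series. Fixation can also trap bystanders. Before ordering knockdowns, test candidates in an unfixed pulldown of aptamer-tagged RNA against the aptamer alone.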